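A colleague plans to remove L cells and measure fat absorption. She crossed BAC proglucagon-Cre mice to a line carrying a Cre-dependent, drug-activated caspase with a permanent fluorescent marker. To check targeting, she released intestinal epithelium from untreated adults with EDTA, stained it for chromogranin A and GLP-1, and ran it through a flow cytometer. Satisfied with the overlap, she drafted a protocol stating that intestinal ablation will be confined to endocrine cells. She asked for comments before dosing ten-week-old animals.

The tissue needed to support that statement was discarded after the EDTA step. This driver also recombines in hormone-negative mesenchymal cells within villus cores, and any that carry the activated allele could die on dosing. Giving the drug in adulthood does not help, because recombination has already happened. I recommend these steps.

1. Section intact intestine, including proximal duodenum, from undosed ten-week-old mice. Newborns are unsuitable because the stromal label emerges over the first few weeks.

2. Stain for GLP-1, vimentin and α-smooth muscle actin. Either mesenchymal marker alone can miss cells, and S100A4 is no substitute. Adding HuC/D or CD45 to the existing panel would not identify them.

3. Make the lamina propria a primary scoring compartment. This is the most important change. Search many villi for labelled spindle cells and lacteal-like strands, which occur in patches.

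4. Judge position, shape and hormone content together in confocal stacks, since some true L cells contain vimentin.

5. For each animal and region, count marker-positive GLP-1 cells. Divide by all GLP-1 cells for coverage, and by all marked cells in both compartments for specificity. Also give the proportion of villi with marked cores. There is no dependable general figure to borrow.

6. If cores are marked, test separated epithelial and stromal fractions for recombination and caspase expression. Repeat the histology after dosing to see which populations disappear.

7. If both are affected, confirm any absorption phenotype using an endocrine driver verified to spare the stroma before assigning it to L-cell loss.

Whether losing these stromal cells alters fat uptake is unknown, as the evidence that they matter comes only from tumour suppressor deletion. Her present design could not distinguish that possibility from an L-cell effect. A knock-in or adult-induced proglucagon driver might behave differently, but would need the same examination.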